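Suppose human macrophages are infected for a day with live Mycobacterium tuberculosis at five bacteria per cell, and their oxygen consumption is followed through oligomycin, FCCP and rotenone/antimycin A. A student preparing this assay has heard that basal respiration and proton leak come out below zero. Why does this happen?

Is the background subtraction responsible?

Yes. Prior FCCP lifts the rotenone/antimycin A reading above baseline, so subtracting it makes both values negative.

What consumes the additional oxygen?

NADPH oxidase is one guess, although a second host oxidase or the bacteria inside the cells would fit equally well with such a trace.

What should the student do?

Give every condition, including uninfected cells, matched wells without FCCP, whose background restores positive values. Subtract their final rate from baseline for basal respiration, and from the post-oligomycin rate for proton leak.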